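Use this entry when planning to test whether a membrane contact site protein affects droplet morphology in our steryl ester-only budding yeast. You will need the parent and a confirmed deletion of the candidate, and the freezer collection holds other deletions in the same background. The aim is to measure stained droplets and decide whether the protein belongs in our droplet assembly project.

A quick comparison at 30°C could wrongly clear a protein that matters. These cells can have few, small droplets at that temperature, and even seipin loss can appear mild. Growth at 37°C gives more droplets and a pronounced seipin defect, probably in part because steryl ester makes up more of the lipid. This is established for Sei1 and Ldb16 mutants in BY-derived dga1Δ lro1Δ cells, but not for other genes.

1. Preculture the parent, candidate and sei1Δ overnight. The seipin deletion shows whether the assay can reveal a defect.
2. Inoculate at OD 0.1 into inositol-free synthetic medium with 20 g/L glucose. Keep the medium constant, since inositol supply might affect the outcome.
3. Shake at 200 rpm and 37°C for 24 hours. On the first run, include a 30°C set, because backgrounds may differ.
4. Check viability. Warming alters membrane lipids, and you cannot assume that the cells are unharmed.
5. Stain with 1 µg/mL BODIPY 493/503 and use super-resolution confocal microscopy, since small droplets are hard to resolve.
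6. Split touching droplets by watershed and measure those with circularity 0.8–1.0. Review the exclusions, which may contain abnormal clusters.
7. Compare distributions in 0.05 µm bins. Seipin mutants have tiny and supersized droplets, which a mean can conceal.
8. Let the control choose the temperature. Keep 30°C if sei1Δ is clearly abnormal there. If it is clear only at 37°C, use 37°C and retest previous negatives.
9. If both temperatures fail, check resolution. After that, or if heat is harmful, try driving ester synthesis directly. Grow cells lacking all four neutral lipid acyltransferases in raffinose, induce plasmid-borne ARE1 with 2% galactose, and score at 24 hours. This introduces overexpression and a different carbon source.
10. Keep any candidate with a clear, reproducible defect at either temperature. Because subtler defects can escape detection, record negatives as "no defect detected", and do so only when sei1Δ is clearly abnormal.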